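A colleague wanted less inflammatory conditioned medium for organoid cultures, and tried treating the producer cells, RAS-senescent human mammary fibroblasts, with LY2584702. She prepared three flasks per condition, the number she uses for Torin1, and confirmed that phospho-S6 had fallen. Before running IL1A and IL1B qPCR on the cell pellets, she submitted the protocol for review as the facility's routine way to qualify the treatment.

Most people would likewise reuse the Torin1 design and trust the blot to promise a similar response. That is likely to overestimate the effect. In RAS-induced fibroblast senescence, LY2584702 shuts down S6 phosphorylation yet reduces IL1A and IL1B only slightly. Depleting either S6K1 or S6K2 does the reverse, lowering cytokines with little movement in phospho-S6. Her blot establishes drug activity, but the cells may be nearly as inflammatory as before.

The main revision is to take the expected effect from this compound and these transcripts. Without such data, she should assume about 20% and accept that nothing may be detectable. That figure is a judgment, and the evidence covers one compound in one fibroblast model, so mammary cells need their own pilot.

She should convert the reduction r to cycles using δ = −log2(1 − r), which gives 0.32. Next she should divide several independent inductions between vehicle and drug and calculate s, the standard deviation of the paired ΔCt differences. For 80% power at two-sided α = 0.025 per gene, she needs about 9.5(s/δ)² + 3 pairs. Even a tight s of 0.3 calls for about a dozen. If the facility cannot afford that, she can aim to exclude a large reduction with a confidence interval, which may settle whether the treatment is worth using.

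The run should include combined S6K1/2 knockdown and 25 nM Torin1 as positive controls, with LY2584702 starting at 2 µM and both drugs refreshed every two days. She should verify that the S6K inhibitor lowers phospho-S6, spares phospho-4EBP1 and leaves the cells arrested.

If those checks pass and the controls lower the transcripts, a weak response is believable. It would argue against this drug for preparing her medium, without showing that S6K is dispensable.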